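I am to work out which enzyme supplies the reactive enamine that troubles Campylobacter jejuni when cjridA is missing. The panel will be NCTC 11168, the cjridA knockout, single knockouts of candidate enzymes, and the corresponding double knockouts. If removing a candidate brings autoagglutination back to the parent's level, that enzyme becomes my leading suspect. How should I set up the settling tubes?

Ordinarily I would use PBS, but if the cjridA knockout looks normal there, every double knockout could look rescued. That failure of PBS, and of plain Mueller-Hinton (MH) broth, is only anecdotally supported, as is the fading of the difference by 48 hours. What I can count on is reduced agglutination at 24 hours in MH with 0.002% Tween-20.

I will therefore grow everything on MH agar and use that condition, adding an aflagellate pseC control. Each glass tube gets 5 mL at OD600 1.0. I will take off the top 1 mL for the initial value, leave the rest still in room-temperature air, and read the top 1 mL next day. The percentage drop is my score.

The new knockouts may not follow cjridA, so I will also pilot PBS, plain MH and the Tween-20 broth, with separate tubes at about 2, 6, 24 and 48 hours. Any gap seen only with detergent will need complementation. I will call a double knockout rescued only where the cjridA single clearly sits between the parent and pseC in the same run.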